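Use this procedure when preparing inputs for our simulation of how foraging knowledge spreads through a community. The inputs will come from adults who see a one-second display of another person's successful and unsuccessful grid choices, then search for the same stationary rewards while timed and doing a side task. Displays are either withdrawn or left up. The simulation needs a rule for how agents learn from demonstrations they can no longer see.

A single forgetting rate fitted to the mean gap would make every agent slightly forgetful. In reality, about one adult in seven routinely reproduces withdrawn demonstrations intact, preserving every location and passing on the failures.

1. Balance demonstrations across all hit counts, from none to all, so that selective and wholesale copying have chances to differ.
2. Calculate omitted-hit and repeated-miss rates separately, because withdrawal mainly raises the latter.
3. Classify each participant before fitting. Complete reproduction on at least 50% of trials with a miss marks a copier. This rule brings out the subgroup, but other thresholds have not been weighed against it.
4. Compare copier shares with the left-up condition under identical timing and instructions, to see how much copying accompanies withdrawal.
5. Name parameters after behaviour. Copying may itself be a memory cost, so the non-copiers' gap cannot serve as the forgetting rate.
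6. If copiers are rare in both conditions, use the two average error rates. If common in either, report subgroup and total rates, and simulate copiers as their own agent type in the observed proportion.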